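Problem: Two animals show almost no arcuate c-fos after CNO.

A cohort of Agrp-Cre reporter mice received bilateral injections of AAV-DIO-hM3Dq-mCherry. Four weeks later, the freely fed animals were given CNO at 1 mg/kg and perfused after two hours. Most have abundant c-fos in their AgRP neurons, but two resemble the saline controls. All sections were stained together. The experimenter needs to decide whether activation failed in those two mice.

Treat both as probable activation failures. Missing c-fos is misleading when AgRP neurons are stimulated through a Gs-DREADD, which can raise phosphorylated CREB and feeding while c-fos stays at baseline. These mice received hM3Dq, however, which couples to Gq and normally induces c-fos strongly, so the usual reading holds. Their positive cohort mates also show that the stain worked.

Immunostain for mCherry, inspect the injection sites and review the dosing records. If you confirm missed targeting, poor expression or a failed dose, apply your prespecified exclusion rule and report it.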